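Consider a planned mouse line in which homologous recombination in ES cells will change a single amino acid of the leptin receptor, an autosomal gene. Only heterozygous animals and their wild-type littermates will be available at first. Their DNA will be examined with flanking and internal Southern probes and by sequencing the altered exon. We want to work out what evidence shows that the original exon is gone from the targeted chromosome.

Let the targeted chromosome carry one mutant exon and n normal ones. Its partner adds one normal exon, so sequencing is mixed for every n. A tandem duplication far longer than the Southern fragments preserves their sizes, so they cannot determine n either.

The total, however, is n + 2, against 2 in wild type. Quantitative PCR detecting both versions, normalized to another autosome, therefore gives:

n + 2 = 2 × (carrier target/reference) ÷ (wild-type target/reference).

Measure this in the final line. Claim replacement if the total is two, and change clones if fresh DNA confirms three.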